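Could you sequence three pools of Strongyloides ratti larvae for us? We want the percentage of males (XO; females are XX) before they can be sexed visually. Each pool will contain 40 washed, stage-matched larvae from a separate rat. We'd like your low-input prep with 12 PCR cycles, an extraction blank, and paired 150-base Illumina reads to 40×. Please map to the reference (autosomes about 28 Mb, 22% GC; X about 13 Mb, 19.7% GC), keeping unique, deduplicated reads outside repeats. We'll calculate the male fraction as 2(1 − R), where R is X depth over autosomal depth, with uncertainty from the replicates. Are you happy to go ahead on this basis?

Imagine all three pools return an R of 0.85, which you would read as 30% males. You would get the same value from about 21% males if X sequence were recovered just 5% less efficiently than autosomal sequence. With that bias, even an entirely female pool would appear 10% male.

There is a specific reason to worry about that here. Both chromosome sets are very AT-rich, and the X is more so. Low-input preparation and PCR tend to underrepresent extremely AT-rich fragments, and recovery can fall steeply in this range, so the gap between 19.7% and 22% GC could matter over twelve cycles, though labs have had mixed results on whether a gap like this skews the ratio. I can't tell you the size of the effect in advance. Deduplication won't restore fragments that were lost, and all three libraries would share the bias, so close replicates could still be wrong together.

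If R instead came out near one, could males be hidden? Collapsed repeats or mismapping could inflate X depth, but your filters largely deal with those. Rat and bacterial DNA should mostly cost reads, given the washing and unique mapping, and the blank covers reagent contamination. At 40× across megabases, counting noise is tiny. Stage matching limits differences in DNA per larva, though the estimate remains weighted by DNA. Sampling only 40 larvae gives a standard error of up to eight percentage points per pool, but that will contribute to your replicate spread, whereas the composition bias won't.

Fortunately, the two chromosome sets should overlap widely in local GC content, and the autosomes have the same copy number in both sexes. Each library therefore carries its own calibration, without extra larvae or a PCR-free prep that this input may not support.

We can go ahead with the pools and sequencing as specified, with one change to the analysis. Within each library, we'll compare X and autosomal depth in fragment-sized windows of matching GC content, using only the range well covered in both, and combine those ratios to obtain R. Use that value in your formula in place of the raw chromosome-wide ratio.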